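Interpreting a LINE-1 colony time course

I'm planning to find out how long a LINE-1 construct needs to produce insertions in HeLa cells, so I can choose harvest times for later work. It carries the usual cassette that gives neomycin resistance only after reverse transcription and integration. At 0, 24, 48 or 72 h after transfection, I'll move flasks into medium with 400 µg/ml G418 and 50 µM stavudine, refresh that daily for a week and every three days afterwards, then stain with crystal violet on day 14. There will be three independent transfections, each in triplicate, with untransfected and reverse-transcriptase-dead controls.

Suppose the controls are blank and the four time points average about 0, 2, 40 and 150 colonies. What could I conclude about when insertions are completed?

Blank controls exclude background resistance, but they cannot reveal the loss of cells carrying real insertions. Prolonged stavudine could cause such loss by slowing growth. However, every group receives it for 11 to 14 days. To create the 75-fold rise between 24 and 72 hours, two extra days of exposure would have to eliminate nearly all colonies, which is implausible at 50 µM in HeLa. A modest, largely shared reduction is more likely.

The cutoff is also imperfect. Stavudine needs phosphorylation, allowing some late events through, while very recent insertions may not express enough neo to survive. These opposing errors probably amount to hours, against sampling a day apart, and the empty zero-hour flasks argue against sustained escape.

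The straightforward reading therefore holds. Selectable insertions are rare by 24 hours, readily detectable by 48, and still accumulating at 72. Roughly 1% of the 72-hour yield is present at 24 hours and 27% at 48, so about three quarters arises on the third day. These times include plasmid uptake and expression, so they do not give the duration of an individual insertion reaction. Of the times tested, 72 hours is the best harvest for yield, although later points would be needed to locate a plateau.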